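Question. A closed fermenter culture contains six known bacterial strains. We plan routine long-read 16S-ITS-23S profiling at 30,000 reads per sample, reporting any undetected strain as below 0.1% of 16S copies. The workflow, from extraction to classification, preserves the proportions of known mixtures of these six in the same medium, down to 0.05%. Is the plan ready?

Model answer. Too few reads might be feared, but a strain at 0.1% should supply about thirty. The plan also infers scarcity from a copied mixture, which fails if some sequences are poorly recovered. With this method, a genus at 10% can go unseen despite deep sequencing and detection in other samples. The cause is unknown and results vary among laboratories, so recovery has to be checked locally.

Here it has been, for the very strains, medium and workflow in use, at levels below the reporting threshold. A depth-based limit is therefore reasonable. Zero reads gives a 95% ceiling of about 3/30,000, or 0.01%, comfortably beneath 0.1%. Run the plan and report the negatives as proposed.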